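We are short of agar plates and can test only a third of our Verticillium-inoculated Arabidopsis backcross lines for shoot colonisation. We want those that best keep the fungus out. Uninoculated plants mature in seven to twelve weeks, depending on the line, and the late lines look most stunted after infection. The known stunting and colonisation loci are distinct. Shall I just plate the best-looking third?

Sample across the maturity range instead, plating each line at first ripe fruit. Distinct loci still allow a correlation through development time, and your late, stunted lines may be the least colonised.

Correlate control days to maturity with relative height (inoculated over control) and with colonisation, then multiply the two coefficients. Two moderate negatives predict about +0.3, meaning that healthier-looking lines tend to carry more fungus. Evidence across crosses is thin, so check both signs in your sample, and select on the plate scores.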